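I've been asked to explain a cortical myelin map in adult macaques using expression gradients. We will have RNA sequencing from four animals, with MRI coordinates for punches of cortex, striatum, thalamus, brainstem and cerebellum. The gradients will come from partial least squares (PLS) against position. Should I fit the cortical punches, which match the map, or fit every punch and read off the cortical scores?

The first option lets the place where I want an answer dictate where the model learns. If that place is fairly homogeneous, it offers little contrast for working out the direction of a trend that extends beyond it. A method that seeks covariance with position can probably use the larger differences outside to find that direction.

Here the homogeneous patch is cortex, and the deeper structures supply the contrast. Leaving them out could make expression seem less related to myelin than it is. In adult humans, whole-brain gradients explain cortical myelination better, although the evidence comes from one atlas. For macaques I have only a suspicion, so I need a control.

I'll fit every punch and restrict to cortex only when mapping the scores. I'll correct animal effects across all structures together, since normalizing them separately would remove the contrast I want. I'll use standardized (|x|, y, z) coordinates and cross-validate the component count. Then I'll regress myelin on the cortical scores jointly, repeat with cortex-only PLS, and bootstrap the R² difference. If the advantage carries over, that difference should favour the whole-brain fit.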